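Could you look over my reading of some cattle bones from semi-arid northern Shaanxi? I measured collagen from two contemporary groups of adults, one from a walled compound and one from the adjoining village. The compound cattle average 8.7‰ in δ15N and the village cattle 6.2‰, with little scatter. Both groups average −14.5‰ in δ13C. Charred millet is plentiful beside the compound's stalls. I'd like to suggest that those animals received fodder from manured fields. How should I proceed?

Go ahead with the ordinary comparison. Wild forage can mimic manuring when one group eats more C4 plants, since wild C4 herbs in your region can run about 2.3‰ above C3 herbs in δ15N. One would then subtract that offset times the difference in C4 fraction, checking local plants because reports vary. Your groups have the same δ13C, so there is nothing to subtract. Report the full 2.5‰ with its confidence interval, propose manured fodder alongside the usual pasture and physiological alternatives, and measure the charred millet's δ15N for support.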